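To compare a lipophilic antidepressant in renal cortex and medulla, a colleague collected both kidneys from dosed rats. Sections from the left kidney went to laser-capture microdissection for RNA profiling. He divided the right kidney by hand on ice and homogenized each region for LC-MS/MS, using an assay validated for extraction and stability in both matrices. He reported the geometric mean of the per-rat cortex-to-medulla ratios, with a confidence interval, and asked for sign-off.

Drug recovery from laser-captured sections can vary with tissue type, unnoticed by standards added at extraction. Regional concentrations obtained that way need checking against homogenates from the same animals. Here, however, the captured material supplied only RNA. The drug measurements already come from conventional homogenates, assayed with a procedure validated for both regions, so there is no microdissection loss to correct. His ratios respect the pairing within rats, and his interval expresses their uncertainty. The comparison can be signed off as written.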